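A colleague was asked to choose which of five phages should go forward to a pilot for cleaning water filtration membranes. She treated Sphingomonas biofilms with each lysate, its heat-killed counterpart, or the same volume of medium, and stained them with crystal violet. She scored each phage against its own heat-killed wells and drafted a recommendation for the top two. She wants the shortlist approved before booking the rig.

Pairing each lysate with its heated counterpart is the natural first move, but it could select the wrong phages. Heated stock can itself add biofilm, so a candidate may win through an inflated denominator, even while encouraging fouling. Before booking, rerank using blank-corrected means from each experiment: percent removal = 100 × (medium − live) / medium. Negative scores flag stimulation. Score every heated stock the same way, as its own treatment. Evidence across labs is mixed, so inspect heated/medium for all five. Wherever it exceeds one, her original score flattered that phage.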